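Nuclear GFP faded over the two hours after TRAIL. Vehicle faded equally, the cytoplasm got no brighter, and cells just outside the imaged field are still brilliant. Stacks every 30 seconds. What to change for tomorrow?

Cut the light dose, because this is photobleaching. Vehicle faded equally and unimaged cells stayed bright, so the run says little about TRAIL.

Take a frame every three to five minutes, using one plane with hardware autofocus, or three slices at most. Start at a quarter of today's excitation power and recover signal with 2 × 2 binning, or a wider pinhole and more gain on a point scanner. Find cells in transmitted light and make sure the excitation is off between frames. If you need to catch rapid leakage just before death, use single planes every minute over that window.

Before adding TRAIL, run the full number of exposures in quick succession on a spare untreated field. Aim for less than 10% loss, and reduce the light further if it fails. This also limits phototoxicity, which could add to the killing.

Record a few baseline frames, image vehicle alongside, and measure the background-subtracted nuclear-to-cytoplasmic ratio, which tolerates mild bleaching. At the end, compare brightness and cell death with an unimaged field in each well. If the GFP is too dim for gentler settings, image a fresh field at each time point or fix a time course.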